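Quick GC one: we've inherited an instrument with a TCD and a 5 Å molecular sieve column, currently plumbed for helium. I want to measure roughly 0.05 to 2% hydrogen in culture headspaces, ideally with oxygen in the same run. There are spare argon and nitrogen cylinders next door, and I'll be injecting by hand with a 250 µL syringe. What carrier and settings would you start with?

Use argon. It gives a strong hydrogen response and still detects oxygen. Nitrogen works for hydrogen alone but nearly hides oxygen, while helium gives a weak, awkward hydrogen signal.

Assuming a packed column of about 2 m by 1/8 inch, I'd start here:

1. Switch the filament off, connect argon and purge both detector channels. Set about 20 to 25 mL/min with matching reference flow, checked with a flowmeter.

2. Bake the column overnight under flow at 250 to 300°C, within its rated limit, because accumulated water ruins the oxygen and nitrogen separation.

3. Set the oven to 40 to 50°C, the injector to 100°C and the detector to 150°C.

4. Use the manual's filament setting for argon, since a current suitable for helium can burn it out. Reverse the polarity if peaks are negative.

5. Inject 200 µL with a gastight syringe, preferably a valved one for pressurised cultures. Expect hydrogen, oxygen and then nitrogen within about five minutes, with any methane later.

6. Calibrate at about five levels from 0.05 to 2%, sampled just like your cultures, and inject air to check separation.

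Your lowest hydrogen level should be measurable. Trace oxygen is harder because hand injections admit a little air, so inject oxygen-free gas to establish that background.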